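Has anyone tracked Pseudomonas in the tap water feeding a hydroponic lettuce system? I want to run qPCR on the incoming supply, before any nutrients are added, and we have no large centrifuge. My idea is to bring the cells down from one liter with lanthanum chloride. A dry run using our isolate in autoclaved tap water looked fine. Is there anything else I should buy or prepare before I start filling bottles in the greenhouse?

Get sodium bicarbonate and dissolve it to 20 mM, or 1.68 g per liter, before you add your 0.2 mM lanthanum chloride. Without it, water straight from the pipe can yield no enrichment even though the autoclaved version behaved well. Don't bother tuning the pH between 7 and 9, as that won't fix it. The benefit differs by species and isn't guaranteed for yours, so spike some non-autoclaved greenhouse supply, with and without bicarbonate. Measure total target in the floc and in the liquid above it, and look for upwards of 60% in the floc.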